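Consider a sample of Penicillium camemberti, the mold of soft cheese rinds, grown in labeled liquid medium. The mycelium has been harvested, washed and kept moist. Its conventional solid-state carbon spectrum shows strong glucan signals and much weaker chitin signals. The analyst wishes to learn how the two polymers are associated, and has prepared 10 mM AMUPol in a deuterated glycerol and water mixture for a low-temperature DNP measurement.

The decisive step is to grind the mycelium in the radical solution for 10–15 minutes, using 50 µL for about 5 mg. Mixing alone, however prolonged, can yield no enhancement, apparently because the radical cannot approach the dense wall polymers unaided. Thoroughness therefore takes precedence over speed or delicacy. Successful grinding can raise wall signals roughly 30-fold, shortening averaging roughly 900-fold. Because this guidance derives from one species, verify each preparation from the microwave on/off intensity ratio at 99–105 ppm, and grind again if the wall lags far behind the solvent.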